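If I edited macrophages, I'd assume that enough cloning would deliver my knockout. Apparently that tends to fail for WNK1, which regulates ion balance. Immortalized mouse lines yield clones that retain a working copy, probably because cells without one set off their own inflammatory death.

I'd also have trusted a low-passage stock. But hamster mutants lacking surface sugars can be overrun within weeks by cells that make heparan sulfate, one of those sugars. Their origin is unknown, and bulk measurements hide them, so cells have to be stained individually.

What connects these is that a label records what was intended, while growth decides what remains.

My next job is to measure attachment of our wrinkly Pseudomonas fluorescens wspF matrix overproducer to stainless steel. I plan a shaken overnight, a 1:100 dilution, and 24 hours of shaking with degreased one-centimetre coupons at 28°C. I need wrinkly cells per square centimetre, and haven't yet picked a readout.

I too would be trusting a label after many divisions, during which any better-growing type can advance. My overproducers are the disadvantaged cells, like the knockouts, though probably slowed rather than killed. Smooth variants would resemble the sugar makers, invisible in a bulk signal. Total DNA or ATP would then give me too many wrinkly cells. Fortunately I need no stain, because colonies display their type.

On polystyrene beads, this schedule is long enough for 20–40% of colonies to be smooth, probably suppressors. Steel may behave differently, but I can't count on attachment to exclude them. I'll use plate counts from three separately founded cultures, dispersing and plating both the inocula and the coupon harvests. I'll score forms beside ancestral colonies of matching age, record both smooth fractions, and calculate density from wrinkly colonies alone.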